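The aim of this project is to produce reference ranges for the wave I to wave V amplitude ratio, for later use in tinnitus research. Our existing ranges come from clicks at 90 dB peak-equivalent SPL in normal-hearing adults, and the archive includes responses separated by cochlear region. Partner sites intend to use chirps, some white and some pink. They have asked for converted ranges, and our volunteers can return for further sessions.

We will build separate ranges from actual recordings with each chirp. Time-shifting the archive would preserve every band's amplitude, whereas loud chirps shrink basal contributions, probably by desynchronizing on-frequency drive and drive from intense low frequencies. Wave I relies more on the base, so healthy ears could appear abnormal.

Pink weighting should deepen the highest band's loss from a few percent to roughly a third, with no greater percentage apical gain. We therefore expect less benefit from pink, even for wave V, and little or none for wave I.

1. We will match each click and chirp in magnitude spectrum and energy, compensating a delay of 4.54 × f^(−0.436) ms, with f in kHz.
2. We will record all four stimuli at the intended level, in quiet and in spectrally matched noise highpassed at 0.5, 1, 2, 4 and 8 kHz. Successive subtractions will give the bands, with the 0.5 kHz condition supplying the lowest.
3. After aligning click and chirp within bands, we will integrate absolute amplitude over about 2–5 ms for wave I and 5–9 ms for wave V, adjusted to observed latencies.
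4. We will calculate 100 × (chirp − click)/click per band and bootstrap over participants. Basal negatives will indicate an effect competing with synchronization. We will confirm that the band pattern explains the broadband change.
5. Before any retuning for wave I, we will check whether the I–V interval falls steadily with band frequency and whether average wave-I alignment outperforms wave-V alignment. We expect neither. Gains from individual alignment must survive held-out trials, since noise can align too.
6. We will calculate each person's I/V ratio in quiet and report percentiles for each stimulus, with bootstrap intervals.

The expected sizes are provisional and the mechanism is inferred, so our measurements take precedence. The ranges will not be extended to near-threshold levels or hearing loss.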